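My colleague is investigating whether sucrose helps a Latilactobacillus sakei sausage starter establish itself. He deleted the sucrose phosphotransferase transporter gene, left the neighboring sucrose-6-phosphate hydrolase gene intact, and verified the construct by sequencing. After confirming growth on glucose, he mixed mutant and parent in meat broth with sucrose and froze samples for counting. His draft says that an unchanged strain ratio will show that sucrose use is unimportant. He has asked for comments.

That conclusion would not follow. Sequencing establishes that the gene is missing, but the cells may still eat sucrose. Phosphotransferase systems can have overlapping specificities, and the hydrolase remains ready to process whatever another one delivers.

Before counting, he should culture washed mutant cells for roughly three days with sucrose as the sole sugar, including parental and sugar-free controls. He should also obtain replicate meat broth curves and divide the area with sucrose by the area without. Growth in the first test, or a quotient above one with extra acid, suggests a bypass. None has been demonstrated here, and if both tests exclude it, his mutant is usable.

Otherwise he should delete the hydrolase, after checking that no other enzyme is likely to cover for it. That would have been the safer first choice. The new strain needs the same tests, plus glucose and complementation controls. A quotient below one signals sucrose sensitivity, calling for a lower dose or a report that acknowledges both sensitivity and lost nutrition. The competition also needs a sucrose-free arm, where the strain ratio should hold steady.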